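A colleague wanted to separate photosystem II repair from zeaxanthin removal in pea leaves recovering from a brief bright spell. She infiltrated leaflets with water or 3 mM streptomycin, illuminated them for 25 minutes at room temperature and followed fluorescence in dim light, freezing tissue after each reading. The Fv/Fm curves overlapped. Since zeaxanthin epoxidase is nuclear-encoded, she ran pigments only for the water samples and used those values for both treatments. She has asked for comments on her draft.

The treated leaflets need their own pigment measurements. Streptomycin can slow epoxidation even when Fv/Fm is indistinguishable from controls. Nuclear encoding offers no guarantee, because the effect appears indirect, possibly arising from blocked repair. Run the remaining frozen tissue by HPLC for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), then plot 100 × (Z + 0.5A)/(V + A + Z) against recovery time for each treatment. Similar peaks followed by a slower fall with streptomycin would indicate reduced epoxidation. Until that is checked, the draft cannot claim that only repair was altered.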